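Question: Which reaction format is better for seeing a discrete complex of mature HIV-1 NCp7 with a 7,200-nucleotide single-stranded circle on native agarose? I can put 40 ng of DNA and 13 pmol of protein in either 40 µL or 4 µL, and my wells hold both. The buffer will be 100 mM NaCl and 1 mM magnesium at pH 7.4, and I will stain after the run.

Best answer: Your formats share a ratio but differ tenfold in how closely the chains are packed, which matters whenever a binder can stick segments together. A chain always has its own segments nearby, so it can collapse at high dilution, and may become small enough to migrate faster. Merging with other chains depends on encounters, which crowding makes frequent.

Both tubes would contain about one protein per nine nucleotides, but the DNA would be at 1 or 10 ng/µL. The smaller volume is more likely to smear, suggesting that no defined complex exists. The larger could fool you too, if you expected an upward shift.

With magnesium and nearly saturating NCp7, dilute circles condense one by one and run in front of free DNA. Smearing and retention in the well arise when those particles go on to aggregate. Besides concentration, that is favoured by extra protein, linear templates and a shortage of salt or magnesium.

Take the 40 µL format and incubate for 30 minutes at 37 °C, bracketing your protein dose. Run it beside DNA alone on a 25 cm, 1% gel in 0.5× TBE, at 3 V/cm for 17–18 hours, and look for your complex beyond the free band.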